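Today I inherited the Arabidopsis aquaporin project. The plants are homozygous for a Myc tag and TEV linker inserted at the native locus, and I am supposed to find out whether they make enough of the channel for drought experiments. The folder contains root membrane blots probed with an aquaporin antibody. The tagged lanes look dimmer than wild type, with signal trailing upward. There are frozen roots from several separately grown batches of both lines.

I could quantify these images, but that would only establish lower signal. A tag this small can still smear a band and make a normal amount look deficient. Matching loading controls won't settle it. I need to compare the proteins with the tag off.

That means fresh extracts without SDS, heating or cysteine alkylators, so TEV can work. I'll give both genotypes parallel enzyme and mock incubations, beginning with 2 µg TEV per 100 µg protein, pH 8, 1 mM DTT and an hour at 30°C. If Myc remains on the channel, or the smear hasn't collapsed near the wild-type position, I'll digest longer.

Then I'll denature, run the four conditions together and probe an epitope that remains after cutting. Wild type shouldn't change. I'll normalize whole band regions to loading and calculate tagged over wild-type means for each treatment, with confidence intervals across batches.

The cleaved ratio is my answer. Near one means normal abundance, while still low probably means real loss. Evidence for this artifact is narrow, so I'll also immunostain root sections.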